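Dear student,

When does faint staining mean little protein? One antibody draws clumps of the protein huntingtin as hollow rings, while another fills them in. The centres contain protein, but the first antibody's site is probably less available there, for unknown reasons.

Similarly, the immune receptor Siglec-1 grips sugars on its own cell, which hide it from one antibody. Remove the sugars and that stain brightens, although a second antibody's barely changes. Each stain reports only its own accessible site. Now to your project.

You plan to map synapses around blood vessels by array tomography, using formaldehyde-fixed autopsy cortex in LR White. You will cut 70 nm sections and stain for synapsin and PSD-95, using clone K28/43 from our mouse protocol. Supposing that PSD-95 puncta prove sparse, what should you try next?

You too would be trusting one site, in material with a different past, and an unavailable site looks like absent protein. Your unlabelled synapses would be those hollow centres, and you might report vessels surrounded by devastation. Postmortem masking or alteration is plausible but untested, so I know of nothing to strip away.

K28/43 labels mouse and surgical cortex well, yet gives almost no specific signal in autopsy cortex, where its siblings work. Before changing fixation, titrate K28/77, K28/74 and K28/37 on your own sections from several donors. Choose a clone whose puncta span at least two sections and lie beside synapsin, and confirm any loss near vessels with a second.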